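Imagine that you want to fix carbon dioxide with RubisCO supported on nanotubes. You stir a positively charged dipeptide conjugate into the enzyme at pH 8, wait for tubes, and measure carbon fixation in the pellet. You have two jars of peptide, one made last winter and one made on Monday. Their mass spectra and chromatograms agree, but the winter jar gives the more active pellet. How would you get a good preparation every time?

Differences like this can arise because peptide assembles during storage, even as a dry powder. Your purity checks will miss that. Some cationic dipeptides inhibit RubisCO as monomers while their finished tubes barely affect it, so Monday's jar may deliver more inhibitor. We do not yet know the mechanism. Check by comparing enzyme alone with enzyme given equal amounts of fresh monomer or isolated tubes, and examine both jars by electron microscopy.

Aging is unreliable, so build the tubes yourselves before the enzyme ever meets them. Briefly sonicate 10–20 mM peptide in buffer and leave it for three days at room temperature. Spin at about 400,000 g for an hour at 4 °C. Now comes the step to remember: throw away the supernatant, because the leftover monomer is there.

Resuspend in fresh buffer, and combine about 0.8 mg/mL tubes with up to 1 mg/mL RubisCO. After 16–20 hours at 4 °C, pellet, resuspend, and assay. The enzyme sticks to finished surfaces, and you can expect roughly ten times more activity per milligram of scaffold.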